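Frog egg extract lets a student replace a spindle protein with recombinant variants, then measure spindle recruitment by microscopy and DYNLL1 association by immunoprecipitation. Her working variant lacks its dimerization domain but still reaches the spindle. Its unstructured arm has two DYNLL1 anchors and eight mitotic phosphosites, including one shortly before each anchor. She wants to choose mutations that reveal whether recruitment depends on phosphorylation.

Binding reflects contacts along both DYNLL1-bound strands, each about eight residues long. Replacing a serine even five positions before an anchor can therefore weaken one attachment, and weakening the second compounds the loss. With dimerization gone, an all-alanine variant could fail regardless of phosphate.

Hence she should mutate only outside windows running from at least five residues before each anchor to just past it. Inside sites get their own single and combined mutants, assayed against her working variant and its anchor-disabled version. These windows are predictions, so she must measure binding. Parallel losses of binding and recruitment cannot establish a phosphorylation requirement.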